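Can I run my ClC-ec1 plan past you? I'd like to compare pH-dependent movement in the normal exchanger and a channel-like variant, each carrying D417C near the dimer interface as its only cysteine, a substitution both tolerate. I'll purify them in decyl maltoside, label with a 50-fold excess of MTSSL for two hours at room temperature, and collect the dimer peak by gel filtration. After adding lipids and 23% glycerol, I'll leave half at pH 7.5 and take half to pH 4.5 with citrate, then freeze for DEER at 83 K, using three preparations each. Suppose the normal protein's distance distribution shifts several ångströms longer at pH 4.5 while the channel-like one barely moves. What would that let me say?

If the conclusion proved wrong despite clean dimer peaks and reproducible distances, the unseen step would lie in labeling or acidification. Tolerance of D417C does not establish tolerance of the attached nitroxide, and gel filtration precedes the pH change, so the longer distance could belong to damaged protein.

For that to explain the result, a substantial fraction of the normal protein would have to be altered irreversibly while the variant escaped the same treatment. ClC-ec1 is a robust protein that functions in acid resistance and is routinely assayed near pH 4.5. MTSSL labeling is mild, and the added lipids and glycerol should be stabilizing. Unfolding or aggregation would also tend to give broad distributions, altered backgrounds or changed modulation depth, whereas a defined shift of several ångströms fits a rearrangement. Damage is therefore unlikely, and returning an aliquot to pH 7.5 and assaying transport by labeled protein would confirm this.

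A second possibility is that the label changes rotamer while the backbone stays put, which can produce a shift of this size. The variant carries the same label at the same site, however, so a direct effect of acid, citrate or freezing on the probe should appear in both. The difference points to a response of the protein, although the label displacement need not equal the backbone displacement.

The result would support a pH-dependent conformational change that moves the labels at position 417 apart in the normal exchanger and is much reduced in the channel-like variant. This assumes that both distributions lie within the reliable DEER range, above roughly 15–20 Å. Comparing absolute distances would indicate whether the variant resembles the neutral state, the acidic state or neither. The finding would be consistent with a movement associated with coupled exchange, but would not show that transport requires it or that the variant is rigid elsewhere.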